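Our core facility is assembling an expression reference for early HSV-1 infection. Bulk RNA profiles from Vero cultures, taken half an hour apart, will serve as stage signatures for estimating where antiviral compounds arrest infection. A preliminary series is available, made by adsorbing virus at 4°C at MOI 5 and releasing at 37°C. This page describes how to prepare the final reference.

Signatures taken straight from that series would each blend several stages, so a clean drug arrest could be misplaced. Cells that admit virus together still begin expression at widely different times, apparently owing to events after nuclear entry.

1. Rebuild the series at MOI 20, without serum starvation. Although five infects almost every cell, twenty trims the earliest cells' head start.
2. Let virus attach for 60 minutes at 4°C, rocking every 15, and remove the excess with one cold PBS rinse.
3. **At time zero, raise the temperature swiftly to 39°C and hold it through harvest.** This sharpens onset more than any other step. Verify warming in a dummy well.
4. Collect parallel 39°C mocks so that heat-induced genes do not become stage markers. Run compound-treated cultures under identical conditions.
5. Compare single-cell onset of a native viral gene at 37°C and 39°C, because existing support depends largely on a heat-responsive reporter.
6. Derive signatures from the early samples, allowing for some remaining overlap. Improved late-stage synchrony is not established.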